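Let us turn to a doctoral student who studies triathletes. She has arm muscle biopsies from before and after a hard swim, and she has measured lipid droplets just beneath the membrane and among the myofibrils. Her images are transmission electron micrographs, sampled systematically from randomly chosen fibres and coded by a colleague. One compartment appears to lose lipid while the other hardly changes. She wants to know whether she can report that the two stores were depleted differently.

When should a loss confined to one compartment make us suspect the measurement? The familiar case is fluorescence imaging with Oil Red O. That dye favours the fibre's edge and can overlook depletion in the middle, so its regional patterns need confirming with BODIPY 493/503 or electron microscopy.

But look at what she collected. These are already electron micrographs, in which droplets are recognised by their structure and placed by their relation to the membrane and myofibrils. Oil Red O played no part, so its bias cannot explain her pattern. She can proceed with standard morphometry.

First, she defines the compartments consistently. Subsarcolemmal droplets lie between the membrane and the outermost myofibrils, and intermyofibrillar droplets lie among the myofibrils.

Second, with the images still coded, she overlays a point grid. Lipid content is 100 times the number of points on droplets divided by the number of points in the reference region. She states that reference region and keeps its definition the same at both times.

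Third, she records droplet size and number per unit area, to see whether a loss reflects smaller profiles or fewer of them.

Fourth, she averages within each biopsy, separating fibre types where she can identify them. She subsamples her fibres repeatedly to check that the means are stable, and recounts some images to gauge her counting error.

Fifth, she tests the compartment-by-time interaction, with the athlete as the unit of replication. A significant fall in one place and a nonsignificant fall in another would not establish a difference. If the compartments start at very different levels, she examines proportional changes too.

Finally, she reports both changes with confidence intervals. If the interaction supports it, she can say that the swim depleted one store more than the other, and she needs no additional stain to say so.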